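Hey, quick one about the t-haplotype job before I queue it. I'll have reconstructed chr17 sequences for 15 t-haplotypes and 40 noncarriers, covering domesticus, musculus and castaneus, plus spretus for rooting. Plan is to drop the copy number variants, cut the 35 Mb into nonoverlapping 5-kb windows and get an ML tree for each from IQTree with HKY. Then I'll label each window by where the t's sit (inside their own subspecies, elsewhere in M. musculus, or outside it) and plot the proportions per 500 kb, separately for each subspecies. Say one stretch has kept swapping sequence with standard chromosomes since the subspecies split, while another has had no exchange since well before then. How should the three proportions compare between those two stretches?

Each window's tree tells you which chromosomes the t's most recently shared ancestry with at that spot. Exchange happens in heterozygous mice, so it makes a t resemble the standard chromosomes of its own subspecies. Without exchange, the t's remain a separate lineage, and if that lineage predates the subspecies split, it branches outside all the M. musculus standard chromosomes.

With only 5 kb per tree, I did wonder whether the tree method could decide the labels. At roughly 0.5–1% divergence, though, you have about 25–50 differences between the major lineages per window. Multiple hits are rare at that depth, so HKY, a richer model or neighbour joining should mostly agree. Some marginal windows will flip, but each bin holds up to 100 windows and both stretches get the same treatment. To erase the contrast, the method would have to move t's consistently from inside a subspecies to outside the whole species, or the reverse, and there's little reason for that here. HKY is fine.

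In the stretch that kept swapping, expect a much higher proportion of windows with t's inside their own subspecies, and few outside M. musculus. The "elsewhere in M. musculus" share should generally be higher there too, reflecting older exchanges and ancestral variation that hasn't sorted between subspecies. The more recent and frequent the swapping, the more the own-subspecies class will dominate.

In the long-isolated stretch, most windows should put the t's outside M. musculus, usually as one clade containing carriers from all three subspecies. Own-subspecies placements should be rare, with a minority of "elsewhere" windows from incomplete lineage sorting or weak resolution. The contrast should run the same way in all three subspecies plots, though its size may differ. Go ahead and queue it.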